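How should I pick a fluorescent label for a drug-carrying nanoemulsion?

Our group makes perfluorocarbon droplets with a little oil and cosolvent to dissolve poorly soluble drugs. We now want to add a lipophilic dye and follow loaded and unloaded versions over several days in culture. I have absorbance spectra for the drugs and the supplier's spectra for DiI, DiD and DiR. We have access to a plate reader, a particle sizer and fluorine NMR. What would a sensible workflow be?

The most important thing is to measure each dye with and without your drug in the actual emulsion. Well-separated spectra rule out only direct absorption and resonance energy transfer. In the thin oil layer, concentrations can be around ten times nominal, and other interactions become possible. Curcumin, for example, dims DiD yet barely affects the closely related DiR, so with curcumin I would try DiR first. The mechanism is unknown and the evidence sparse, so measure the effect yourself.

1. Make a loaded and an unloaded emulsion for every candidate dye. Keep oil, cosolvent and processing identical, since extra oil alone brightens DiD.

2. Resuspend, then read triplicates undiluted and at 1:2, 1:4, 1:8 and 1:16 in water without changing the gain. Set excitation/emission to 549/565 nm for DiI, 644/665 nm for DiD and 750/780 nm for DiR.

3. Work out R = (loaded − blank)/(unloaded − blank) at each dilution. A linear curve is no reassurance, because droplets largely survive dilution with drug and dye still inside.

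4. Select a dye whose R is indistinguishable from 1, given the variation among independent batches. If none qualifies, calibrate the formulations individually, or dimness could pass for low uptake.

5. Check heat stability as a separate question. Hold aliquots at 37 °C for 72 hours and read them on the same day as refrigerated ones. Percent loss is 100 × (1 − warmed/refrigerated). Expect DiD and DiR to fade. Using medium-chain triglyceride instead of olive oil can lessen DiR's loss. DiI tolerates warming but still needs the drug comparison.

6. Look for settling by measuring top-layer droplet size and fluorine NMR signal before and after resuspension. At 30% w/v, perfluorooctyl bromide and perfluorodecalin can settle fully within about three weeks, while crown ether and perfluoropolyether settle less. Settling accompanies fluorescence loss but may not cause it.

Redo the pairing whenever the recipe changes, and remember that rankings may differ inside cells.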